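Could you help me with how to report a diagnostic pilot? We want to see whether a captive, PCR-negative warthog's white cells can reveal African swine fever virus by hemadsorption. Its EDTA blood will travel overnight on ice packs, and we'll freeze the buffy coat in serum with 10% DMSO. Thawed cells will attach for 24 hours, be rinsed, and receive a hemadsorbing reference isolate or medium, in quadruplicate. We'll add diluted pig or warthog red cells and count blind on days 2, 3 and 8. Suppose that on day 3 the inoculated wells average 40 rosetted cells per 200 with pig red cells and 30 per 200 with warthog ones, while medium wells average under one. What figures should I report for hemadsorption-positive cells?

Each count is out of 200 cells, so 40 rosetted cells is 20% and 30 is 15%. Before attributing these to virus, consider whether warthog leukocytes bind red cells spontaneously, particularly those of another species. Your medium wells test exactly that, using the same thawed cells and added red cells. They average under one per 200, or less than 0.5%, whereas the inoculated counts are more than 30 times higher. Spontaneous binding is therefore negligible, and subtracting it would change either figure by less than half a percentage point.

Give the standard deviation across the four wells, identifying them as technical replicates from one animal, and list days 2 and 8 separately. The percentages refer to the adherent cells you scored.

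For day 3, report 20% hemadsorption-positive cells with pig red cells and 15% with warthog red cells, against less than 0.5% in medium controls. This warthog's cryopreserved cells gave a clear positive result for the reference isolate with both red cell types.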